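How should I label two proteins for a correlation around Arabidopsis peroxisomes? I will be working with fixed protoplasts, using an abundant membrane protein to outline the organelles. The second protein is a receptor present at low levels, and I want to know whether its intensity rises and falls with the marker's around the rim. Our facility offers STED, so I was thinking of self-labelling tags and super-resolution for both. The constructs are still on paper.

Try HaloTag and STED for the marker, with a GFP fusion in confocal mode for the receptor.

The basis comes from peroxisomes of the yeast Hansenula polymorpha. There, Halo-tagged Pex3 forms clear STED rings, whereas the scarce receptor Atg30 is faint and sparse with the very same tag. You can still tell broadly where it is. Following its intensity around a rim takes more signal, and independent noise shifts a correlation towards zero, so a poorly expressing protoplast could seem to have less colocalisation.

You might ask why the signal is sparse. Probably each tiny STED spot holds too few molecules, although the tag or dye could label Atg30 poorly, or the dots could be real clusters. You need not settle that to choose a starting setup, because the choice rests on the quality of the image you have to measure.

Stain the marker with a silicon rhodamine HaloTag ligand, and acquire its STED image and the confocal GFP image simultaneously. Fit a circle to every marker ring. Extract both intensity profiles along that circle, using a band twice as wide for GFP because its image is broader. Run a moving average over each profile, then calculate Pearson's r separately for each peroxisome. Give the receptor's intensity alongside r, and state that you have measured co-distribution at confocal resolution.

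It is not established that this transfers to other scarce proteins or to plants, so begin with a pilot. If you want to consider STED for your receptor too, take two images of the same fixed protoplasts at the lowest expression you need and compare the profiles ring by ring. A profile that changes between images is too noisy to correlate. For your first round of cloning, put Halo on the marker and GFP on the receptor.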